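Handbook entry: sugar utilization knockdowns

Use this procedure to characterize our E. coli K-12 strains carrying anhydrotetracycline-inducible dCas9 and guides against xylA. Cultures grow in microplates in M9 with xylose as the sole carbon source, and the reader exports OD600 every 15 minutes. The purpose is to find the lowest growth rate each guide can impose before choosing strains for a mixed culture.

Most people first put inducer in the starting medium. That can weaken the slowdown, perhaps by favoring poorly repressed cells during lag. Inducing growing cells may bring the minimum rate down to nearly half as much.

1. Inoculate washed, uninduced exponential cells into xylose medium, so that growth starts unhindered and without leftover carbon.
2. Add inducer as soon as ln(OD) rises linearly. Follow the curve, because lag varies between runs.
3. Check that blank-corrected OD at dosing is under one eighth of the usual plateau. Existing enzyme takes about three doublings to thin out, and longer if very stable.
4. Record for at least 24 hours and take the lowest post-induction sliding-window slope of ln(blank-corrected OD), because overall fits hide late effects.
5. Compare it with the pre-induction slope and an induced non-targeting strain at similar OD, since running out of xylose also slows growth.
6. Confirm that glucose restores growth, to exclude general toxicity.
7. Always include wells induced at inoculation. Support for waiting comes from a single Pseudomonas target, and E. coli may differ.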